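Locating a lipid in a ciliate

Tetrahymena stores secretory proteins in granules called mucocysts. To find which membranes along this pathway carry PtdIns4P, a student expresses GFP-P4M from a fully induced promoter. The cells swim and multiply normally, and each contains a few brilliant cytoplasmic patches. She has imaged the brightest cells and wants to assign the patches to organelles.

First compare mucocyst cargo staining in expressing and probe-free cells. A tightly binding probe can build the compartment it labels, so position and healthy growth cannot validate the patches. In Toxoplasma, abundant P4M produces a Golgi-like spot that is really a cluster of small vesicles holding granule cargo. Whether ciliates respond similarly needs this direct check. Reduce induction or substitute the weaker binder GOLPH3, group cells by brightness, and assign organelles only in groups with undisturbed cargo. Report any cargo clump that appears only with the probe as induced.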